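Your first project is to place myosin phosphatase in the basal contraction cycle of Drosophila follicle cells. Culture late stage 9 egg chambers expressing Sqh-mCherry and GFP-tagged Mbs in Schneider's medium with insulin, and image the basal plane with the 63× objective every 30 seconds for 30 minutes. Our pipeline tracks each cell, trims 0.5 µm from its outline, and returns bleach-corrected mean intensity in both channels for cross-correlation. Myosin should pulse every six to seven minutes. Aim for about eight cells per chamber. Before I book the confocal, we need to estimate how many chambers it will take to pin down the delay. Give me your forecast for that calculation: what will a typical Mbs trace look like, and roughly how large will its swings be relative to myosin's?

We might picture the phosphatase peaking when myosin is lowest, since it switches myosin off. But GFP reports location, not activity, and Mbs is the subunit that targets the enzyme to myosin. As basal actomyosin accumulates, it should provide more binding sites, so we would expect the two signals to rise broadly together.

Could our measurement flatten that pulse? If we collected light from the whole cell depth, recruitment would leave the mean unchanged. A confocal section avoids that cancellation in depth, but does our mask avoid it sideways? It covers nearly the whole basal surface, so it reports little beyond protein entering or leaving that surface. Mbs could gather strongly on the fibres from nearby and hardly alter the number we export. More binding sites therefore predict local enrichment without guaranteeing any pulse in the mean.

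We couldn't work out from binding alone how Mbs behaves. As an empirical matter, in follicle cells its overall basal level stays nearly steady as it concentrates at the myosin patch and disperses again. The local pulse follows myosin by about a minute, though other tissues may differ.

So my forecast is a nearly flat trace, with swings too small relative to myosin's to give a trustworthy delay. We should extract both channels from a small square centred on each cell's time-averaged myosin patch, keeping the existing mean alongside it to confirm the contrast. Our 30-second interval gives about 13 frames per cycle, so acquisition can stay as planned. We'll book three chambers initially and use the variation in their local delays to decide how many more we need.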